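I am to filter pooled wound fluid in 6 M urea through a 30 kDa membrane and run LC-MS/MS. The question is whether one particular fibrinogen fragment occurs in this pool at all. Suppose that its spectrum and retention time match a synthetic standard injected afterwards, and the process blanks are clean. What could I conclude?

I'll be seeing only what survives a cleanup, and cleanups can remove target. Spinning free cargo away from small vesicle preparations can erase their signal, probably by losing the vesicles. Similarly, urea-only filtration misses wound peptides, probably through binding to proteins or membrane, and makes rich fluid look poor.

That may well happen here, but it misleads only if I argue from absence, amount or variety. I'm asking about presence. Losing peptides cannot create a matching spectrum, so whatever stayed on the filter leaves a positive answer intact.

I'll keep the urea preparation as planned. Given that match and clean blanks, I'll report that the fragment is present in the pool.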